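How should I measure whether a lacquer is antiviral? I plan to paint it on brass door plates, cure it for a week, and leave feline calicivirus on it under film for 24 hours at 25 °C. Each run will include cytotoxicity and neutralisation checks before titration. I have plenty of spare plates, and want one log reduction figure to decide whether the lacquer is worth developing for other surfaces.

Best answer: Most people would worry about lacquer leaching into the cell assay, but your two checks cover that. I would think harder about the spare plates, because the obvious baseline is a material that may act on the thing being measured.

A control that moves the outcome in the same direction as a treatment gets its effect deducted from the treatment's. Psychologists meet this when inducing feelings of detachment: a supposedly neutral nature video, watched alone in dim light, is mildly detaching too, so the real induction looks weak.

Brass is rich in copper, which inactivates many viruses. I suspect that bare plates would make your lacquer look feeble, or even protective, and you might abandon a good product. Even stainless-steel filter can remove about 4.5 log more coronavirus OC43 than plastic does in a wet day, although your combination needs its own test.

Run coated brass, bare brass and at least three empty sterile plastic dishes, with identical inoculum, film, time and recovery. Plastic minus bare brass, in log titre, gives the metal's activity. Plastic minus coated brass gives the whole article's. If the metal is active, try 75 µL dried uncovered in the cabinet for about three hours. Brass may stay active even then, so credit the lacquer only if bare brass matches plastic, and otherwise test it painted on plastic.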